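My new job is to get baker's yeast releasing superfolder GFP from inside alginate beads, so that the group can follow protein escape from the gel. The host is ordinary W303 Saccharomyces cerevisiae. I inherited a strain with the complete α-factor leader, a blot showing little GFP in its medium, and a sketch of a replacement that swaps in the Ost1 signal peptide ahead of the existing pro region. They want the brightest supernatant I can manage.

What would the pro region still be doing? With this GFP, it mostly helps the protein enter the ER behind the posttranslational α-factor signal. Ost1 works cotranslationally, so that job is already done. The pro region also hastens ER exit through Erv29, but this adds no yield, probably because bulk flow is enough. Worse, the hybrid loses more to the vacuole through Vps10. The sketch could cost me around threefold, although that size is inferred and the reason for the extra diversion is unknown.

So my main move is to join Ost1 straight to mature GFP. I will keep the signal peptidase site and drop the pro region, Kex2 site and spacer, which also spares me incomplete Kex2 and Ste13 trimming.

Then I need to check it. Labs disagree about leaders, and the mechanism rests on this one reporter. I will integrate each design in single copy and blot medium and cells at the expression level the beads require, since an overloaded ER might benefit from the pro region. I will look at product size too, and send doubtful bands for mass spectrometry.

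Before adding anything, I will image the cells. A glowing cytosol means translocation failed. Signal inside vacuoles outlined by FM 4-64 means diversion. A glowing ER would not persuade me to restore the pro region, because such cells can still be the better secretors.

If I see diversion and may edit the strain, I will delete Vps10 domain 1 and make sure carboxypeptidase Y stays inside. With synthesis unchanged, an F-fold improvement means I had been losing about 1 − 1/F.

I should not carry this choice over blindly. In Pichia pastoris, hardly any GFP reaches the vacuole and the hybrid works well. If the group switches to a red protein, I will compare Ost1 alone, the hybrid and the complete α-factor leader afresh, for both amount and cleavage.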